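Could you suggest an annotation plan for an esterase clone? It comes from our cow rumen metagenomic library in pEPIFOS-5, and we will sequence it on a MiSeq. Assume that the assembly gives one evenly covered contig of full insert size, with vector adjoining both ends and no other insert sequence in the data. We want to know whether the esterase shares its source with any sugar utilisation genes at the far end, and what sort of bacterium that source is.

Routine annotation will serve you here. I would ask for more if the clone gave two contigs that refused to join. Rumen fosmids in pEPIFOS-5 can carry two separate inserts on one circle, with a complete backbone at each boundary, and an ordinary combined length does not rule that out. Such a clone needs a long-read assembly that retains the vector before anyone links genes across its contigs.

You describe one full-sized contig, bounded by vector at both ends, with no insert sequence left over. There is no second contig to link to it by mistake, so proceed as follows.

1. Record the two vector junctions and trim the vector away.
2. Predict the genes and assign functions by searching protein and domain databases.
3. Read the order, orientation and spacing of the esterase and the sugar utilisation genes directly from the contig.
4. Assign taxonomy using genes along its whole length, at the rank those matches support.

Report the genes as belonging to one insert, and build the map from your MiSeq data.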